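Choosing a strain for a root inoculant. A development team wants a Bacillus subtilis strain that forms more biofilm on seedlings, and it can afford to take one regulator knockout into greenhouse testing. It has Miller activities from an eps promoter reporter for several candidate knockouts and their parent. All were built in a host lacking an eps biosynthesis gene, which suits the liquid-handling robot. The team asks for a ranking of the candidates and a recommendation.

The ranking is useful only if it holds in cells that make matrix, as the inoculant must. Interrupting polysaccharide synthesis can alter a regulator's influence on that pathway's promoter. The apparent winner could therefore do almost nothing in the finished strain, although every candidate shared the same host.

Before recommending one, construct the parent and each knockout with eps intact and the same reporter. Assay these alongside the existing strains under biofilm-forming conditions. Homogenize complete cultures and confirm that aliquots agree. Where aggregates survive, use thorough lysis and express all activities per unit of protein.

For each candidate and background, calculate knockout divided by parent and knockout minus parent. The interaction term in a two-way ANOVA on log activity tests whether background changes the ratio.

**Rank candidates by their effects with eps intact**, then confirm that the leader makes more biofilm. An effect confined to the robot's host earns no greenhouse place, even if it survives strain reconstruction. Evidence for such interactions is limited, and these measurements will reveal whether the original ranking was sound.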